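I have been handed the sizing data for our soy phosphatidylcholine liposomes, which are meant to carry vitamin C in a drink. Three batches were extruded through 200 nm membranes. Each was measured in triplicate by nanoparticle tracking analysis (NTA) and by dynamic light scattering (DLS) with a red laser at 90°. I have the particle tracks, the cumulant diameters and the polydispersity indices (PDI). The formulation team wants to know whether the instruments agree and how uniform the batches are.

My biggest decision is the weighting, and I will leave NTA weighted by number. Since DLS weights by intensity, I am tempted to apply the thin-shell factor d⁴[sin(qd/2)/(qd/2)]², with diameter d and scattering vector q. But that typically leaves the relative variance about 40% below the PDI, with no overall improvement in the means. A batch with a PDI near 0.2 could slip under the customary 0.1 cutoff, and I would wrongly call it uniform.

The likely cause is that, with our optics, the factor peaks near 225 nm and vanishes near 350 nm, suppressing both tails. It also cannot bring back liposomes the camera missed.

So my plan is as follows.

1. I will estimate each distribution by iterative maximum likelihood, starting flat and stopping when chi-squared between the observed and predicted histograms of mean squared displacement changes by less than 1%. Sizing tracks directly usually inflates the variance. Forcing a lognormal usually shrinks it, so I would accept that fit only with a comparable likelihood.
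2. I will normalise the bin counts as pᵢ = Nᵢ/ΣNᵢ.
3. I will compare m = Σpᵢdᵢ with the cumulant diameter.
4. I will compare the relative variance, RV = Σpᵢ(dᵢ − m)²/m², with the PDI.
5. I will report both across replicates, label the weightings, and judge uniformity from RV and PDI together.

I expect RV within about 0.05 of the PDI on either side, occasionally a little further. The NTA mean should be roughly equal to the DLS mean or up to 20% lower, or 25–40% lower if the PDI nears 0.3. Larger gaps would send me to check both instruments with monodisperse beads and look for aggregates.

This agreement rests on limited experience with extruded phosphatidylcholine and does not establish the true width. If we change the angle or particle type, I will compare both weightings against DLS over several preparations before choosing.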